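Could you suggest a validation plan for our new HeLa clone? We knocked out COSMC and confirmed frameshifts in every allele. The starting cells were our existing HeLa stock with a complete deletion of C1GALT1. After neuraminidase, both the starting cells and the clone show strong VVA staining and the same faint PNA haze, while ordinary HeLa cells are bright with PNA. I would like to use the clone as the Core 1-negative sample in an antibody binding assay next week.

You can go ahead with routine validation. Faint PNA deserves extra investigation when human cells lose COSMC but retain the Core 1 synthase, because the related protein COSMC2 appears to provide a little chaperone activity. Your starting stock already lacks that synthase, C1GALT1. No chaperone can rescue an enzyme that is never made, so it is reasonable to treat the haze as background.

1. File the C1GALT1 deletion record with the new COSMC sequencing so that the clone's full genotype is clear.
2. Stain the assay passage with PNA and VVA after neuraminidase, keeping ordinary HeLa as the PNA-positive control.
3. Include your normal no-lectin and sugar-competition samples, and acquire everything at matched settings.
4. Check that the clone forms one dim PNA population, since bright cells could indicate a culture mix-up.
5. Run the antibody assay with its usual isotype or secondary-only control.

There is no reason to edit COSMC2 or measure its expression for this purpose. Describe the sample as a C1GALT1/COSMC double knockout lacking Core 1 synthesis, and keep next week's booking.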